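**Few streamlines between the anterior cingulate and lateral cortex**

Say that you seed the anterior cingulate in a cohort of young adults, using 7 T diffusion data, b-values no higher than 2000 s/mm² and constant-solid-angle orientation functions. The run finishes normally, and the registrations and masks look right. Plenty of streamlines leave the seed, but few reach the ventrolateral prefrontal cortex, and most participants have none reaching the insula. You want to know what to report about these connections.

**Cause:** Prevailing anterior–posterior orientations in deep frontal white matter prevent streamlines from crossing laterally. Macaque tracing shows both pathways, so do not report them as absent.

**Remedy:**

1. Mask the deep frontal white matter between the cingulate and the lateral targets.
2. Register participants so that voxels and sampled directions correspond.
3. Find the between-participant standard deviation (SD) of each direction's amplitude in each voxel.
4. Within each native-space mask, replace every amplitude with amplitude / SD. Floor SDs close to zero and preserve each voxel's summed amplitude.
5. Rerun with the original parameters. Both routes usually strengthen, and most missing insular routes appear.

**Verification:** The gain could be just a flattening effect. Flatten the same region directly, then compare counts in the two targets and in a lateral site with weak tracer connections. Keep the division if it is more selective, and otherwise try a sharper model or higher b-values. If you cannot compare, restrict the correction to tracer-supported routes.

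**Reporting:** Give results before and after correction, with macaque anatomy as the evidence for the connections.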